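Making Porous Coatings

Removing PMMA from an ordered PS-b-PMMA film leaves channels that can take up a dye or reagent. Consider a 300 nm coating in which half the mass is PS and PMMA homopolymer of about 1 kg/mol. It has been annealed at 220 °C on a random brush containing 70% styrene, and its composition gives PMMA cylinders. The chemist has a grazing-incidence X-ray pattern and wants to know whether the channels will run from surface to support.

Expect channels parallel to the support. Although this brush stands neat cylinders upright, abundant short homopolymer can reverse the outcome. The likely, though unmeasured, cause is that short chains gather at the substrate. Horizontal cylinders let PS and its homopolymer cover the PS-rich brush. Lamellar blends instead mostly stand upright, because lying flat would exclude much more PMMA homopolymer.

Establish the primary peak q* by following it from lightly blended films, then look for dominant in-plane scattering near (√3/2)q*, which marks horizontal cylinders. Confirm the direction in cross section before etching.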